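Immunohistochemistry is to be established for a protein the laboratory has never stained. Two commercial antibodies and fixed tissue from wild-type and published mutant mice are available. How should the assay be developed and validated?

Test both antibodies on wild-type and mutant sections side by side, and choose the conditions giving clear wild-type signal that disappears in the mutant, provided it is a true null. First compare the epitopes with the published allele, because a surviving truncated protein may still stain. If it is a splice-site allele, some normal splicing or in-frame skipping may persist, so absence in another cell type doesn't guarantee a blank in yours. Pick a tissue with known high expression, matched for fixation, and mount both genotypes on each slide.

Assuming paraffin blocks, cut 4 to 5 µm sections and compare citrate at pH 6 with Tris-EDTA at pH 9, heating for 20 minutes at about 95 °C. Quench with 3% hydrogen peroxide for 10 minutes, block in 5% normal serum, and try three dilutions around the supplier's recommendation, typically 1:100, 1:300 and 1:1,000, overnight at 4 °C. Detect with an HRP polymer and DAB, keeping development time constant. Include a no-primary control, and use mouse-on-mouse reagents for any mouse primary.

If both genotypes stain, dilute further, unless the no-primary control also stains, which implicates the detection system. In a splice mutant, staining in the wild-type pattern may be real protein, so check against validated deletion tissue before diluting it away. If neither genotype stains, check the tissue with an established antibody, then try pressure-cooker retrieval or lightly fixed frozen sections.

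Confirm the final protocol on at least three animals per genotype, scored blind. Agreement between antibodies against different epitopes is strong support, and RNA in situ hybridisation helps if they disagree or both fail. Record the successful lot and keep control blocks for testing its replacement.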